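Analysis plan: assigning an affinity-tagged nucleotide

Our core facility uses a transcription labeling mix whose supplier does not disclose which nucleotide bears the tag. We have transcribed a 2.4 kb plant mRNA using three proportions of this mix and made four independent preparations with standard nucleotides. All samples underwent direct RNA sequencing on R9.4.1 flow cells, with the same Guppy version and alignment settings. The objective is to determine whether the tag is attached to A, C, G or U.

The assignment will rest on individual positions, each compared with its own control rate. Mismatches pooled by reference base will show dose response only. On this platform U is the most error-prone base, and it can gain the most mismatches even when C is tagged. Subtracting a pooled baseline cannot fix this, because the increase itself lies at U. The pore senses about five nucleotides together, so disturbance of neighboring calls is a plausible but untested explanation.

1. We will compute mismatches / (matches + mismatches) at every position in every sample.
2. Disagreement among the four standard preparations will set a noise threshold and the minimum coverage for stable rates. Positions below that coverage will be excluded.
3. Each position's score will be its labeled rate minus its mean control rate.
4. At each dose, we will rank the scores and count reference bases in the upper and lower 5%, about 120 sites each. The leading scores must exceed the noise threshold.
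5. A candidate base must be more frequent in the upper group than in both the lower group and the transcript overall.
6. Its enrichment must persist at cutoffs of 2.5% and 10%, and vanish when controls are scored against one another. Otherwise, we will report no assignment.
7. For corroboration, we will examine indel rates across doses and dwell times in five-base windows centered on the candidate. We will judge effect sizes rather than P-values, since a bulky tag such as biotin may lengthen dwell by about half, while other modifications may shift it by a tenth or less. Unchanged raw current will not exclude a modification.

The outcome will suggest a parent base without identifying the tag or calling individual molecules. The ranking is unreliable for 2′-O-methylation, and its supporting evidence is narrow. We will therefore check it on our own template with known modified cytidine and pseudouridine standards.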